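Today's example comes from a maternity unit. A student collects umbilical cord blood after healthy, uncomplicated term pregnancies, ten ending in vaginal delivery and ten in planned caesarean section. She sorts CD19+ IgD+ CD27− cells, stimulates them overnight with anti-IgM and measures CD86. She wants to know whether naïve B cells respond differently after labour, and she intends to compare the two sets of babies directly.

Should we let her? Recall when this kind of comparison goes wrong. In adults, the IgD+ CD27− gate can admit memory cells, and their share can change with disease. A different mixture then looks like a change within naïve cells. Running the sorted tube through the cytometer again cannot settle the matter, because those same markers let the intruders in.

How large is the problem? Gates drawn on sequencing-based protein measurements may hold nearly a third memory cells, while fluorescence sorts appear far cleaner. Nobody knows why, and laboratories disagree, so with adult patients you should check your own fractions for receptor mutations.

Now look at where her blood came from. Memory cells accumulate with antigen exposure, and healthy newborns have very few. Hours of labour are too short to generate them. Neither group has an appreciable memory pool to leak into the gate, so her plan stands.

She stains for CD19, IgD, IgM, CD27 and CD38, with a viability dye. She selects live single B cells and takes the IgD+ CD27− population, using the same CD38 boundary throughout, since cord blood is rich in transitional cells. She keeps the delay before processing similar between groups and plates equal numbers of cells with and without anti-IgM. For each baby, she subtracts the unstimulated CD86 signal from the stimulated signal. Finally, she compares those ten values with the other ten and reports the difference with a confidence interval.

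Would extra gates on CD20, CD21 and CD24 make this any safer? They are for demonstrated contamination, and even then they cost many cells, have only computational support and leave the link with disease in place. Here they would waste a small, precious sample. She should sort conventionally and get on with the assay.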